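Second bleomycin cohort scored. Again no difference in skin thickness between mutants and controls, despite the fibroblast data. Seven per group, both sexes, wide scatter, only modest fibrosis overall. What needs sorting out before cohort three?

Sort out the strength and consistency of the induction first. With modest fibrosis, wide scatter and only three or four mice of each sex, these cohorts could easily have missed a real effect.

- Uneven dosing is the likeliest problem. Assuming local injections, have one person inject the same marked sites on the upper back, using fresh aliquots from one lot. A usual regimen is 100 µl of 0.5 to 1 mg/ml, daily or on alternate days for four weeks. Check the activity in units too.
- Sex and hair cycle may be swamping the signal. Males have thicker dermis, and anagen changes the skin layers considerably. Start littermates at about seven weeks, note pigmented patches, and use one sex or enough of each.
- Sampling may be adding noise. Take the centre of the lesion, fix it flat and section perpendicularly. Measure blind from the epidermal junction to the fat at five or more points on several sections, averaging per mouse.

The existing slides are the quickest way to separate these. Replot by sex, cohort and hair cycle stage, and have someone rescore a subset. Disagreement between sections or scorers suggests sampling or measurement, while consistently small increases over saline suggest weak induction.

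Then pilot two doses against saline in four or five wild types each, looking for a reproducible increase of roughly 1.5-fold. If injections remain erratic, try osmotic minipumps. Size cohort three for the smallest effect you care about: detecting one standard deviation with 80% power takes about 17 per group. Include saline arms for both genotypes and test the genotype by treatment interaction.

Take a fixed-diameter punch for hydroxyproline and count αSMA-positive myofibroblasts, which you can also do on the old blocks. If the mutant is conditional, confirm deletion in dermal fibroblasts. Should strong induction still show no difference, the culture phenotype may simply not limit fibrosis in this model.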